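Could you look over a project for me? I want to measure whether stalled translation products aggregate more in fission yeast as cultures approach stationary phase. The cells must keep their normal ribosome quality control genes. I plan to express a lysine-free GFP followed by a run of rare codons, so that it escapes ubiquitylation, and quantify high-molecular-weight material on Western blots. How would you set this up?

Test the reporter before collecting the time course. In wild-type budding yeast, lysine-free GFP stalled at rare arginine codons gains CAT tails but shows no aggregates in plain extracts. Fission yeast is an open case, so a blank lane might tell you nothing about growth phase.

I would also build the design that gives an aggregate-like smear in budding yeast, although the evidence is limited and rests on gel migration. Join three N-terminal HA copies, a Protein A ZZ domain, a hammerhead ribozyme and in-frame GFP, with no intervening stop. Change every ZZ lysine to arginine and keep the junctions lysine-free. Copy all of it, since nobody knows which feature matters.

Clear lysates for five minutes at 1,000 g, because aggregates pellet at 16,000 g. Boil in SDS and blot up to the wells. Compare lysine-containing and stop-before-stall versions, with and without your organism's Rqc2. An ordinary stalling reporter in ltn1Δ budding yeast checks extraction and transfer.

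Start the time course only with a construct whose smear near the wells disappears without Rqc2 in your cells.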